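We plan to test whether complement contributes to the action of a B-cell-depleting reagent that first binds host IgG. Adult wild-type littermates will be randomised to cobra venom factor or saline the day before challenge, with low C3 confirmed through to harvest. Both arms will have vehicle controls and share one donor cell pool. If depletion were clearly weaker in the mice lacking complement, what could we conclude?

You would be inferring a function from its removal, which misleads when the removal also changes something else that the response needs. With an IgG-dependent reagent, the candidate is the antibody pool. Protein A works poorly in C1q knockouts, probably because they grow up with different antibodies, and giving both genotypes the same IgG closes the gap.

That problem requires the groups to have developed differently. Yours will be genetically alike, and will have built their antibody pools with complement intact until the day before challenge. Randomisation leaves only chance differences in IgG amount and subclass, so there is no need to supplement them.

You could read the result in the ordinary way, as evidence that complement contributes to depletion at this dose. Calculate depletion against each arm's own vehicle group, and report the difference with its confidence interval and the C3 measurements.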